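An inhibitor that touches two contributors to a measurement makes them look like one. I've been reading about catalase, added to honey to destroy peroxide. It somehow also weakens methylglyoxal, a second antibacterial component, so peroxide's share can be overstated.

Then there are amoebae, whose autophagy is measured by the spots that accumulate under a digestion inhibitor. Long exposure changes counts even in mutants without autophagy, possibly through side effects, so a shorter, incomplete block is preferred.

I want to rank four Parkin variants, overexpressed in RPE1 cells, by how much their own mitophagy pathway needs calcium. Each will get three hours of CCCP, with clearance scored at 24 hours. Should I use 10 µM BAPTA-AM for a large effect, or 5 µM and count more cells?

Choosing by effect size is risky, since the extra effect may come from a second process. General autophagy is my methylglyoxal: every variant needs it, so inhibiting it would make them all look calcium-dependent and could hide their differences. As with the amoebae, weaker treatment may be cleaner, though I'll vary dose rather than time.

I favour 5 µM. In Parkin-expressing RPE1 cells, 10 µM can suppress general flux, while half that still inhibits clearance with no detectable flux loss. That isn't established for my variants, so I'll test both doses and 2.5 µM in each, with and without CCCP. I'll subtract normalised LC3-II without bafilomycin from that after two hours at 200 nM, and rank at a dose that keeps every line's flux near vehicle.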